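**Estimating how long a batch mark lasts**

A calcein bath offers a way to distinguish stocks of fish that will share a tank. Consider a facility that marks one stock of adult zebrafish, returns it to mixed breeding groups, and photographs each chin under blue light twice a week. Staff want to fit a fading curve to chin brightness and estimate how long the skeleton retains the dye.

Some of that brightness lies outside the skeleton, in the dead keratinized caps of breeding tubercles. Cap shedding can erase this portion within a day, making bone seem to lose dye quickly. The sites become stainable again after 7–14 days, so another bath may restore an equally temporary mark.

Locate the tubercles under reflected light at each inspection. Fit the curve only to bone lying outside every position they have occupied and beyond their halo. Their contribution to chin brightness is unknown, so compare curves with and without them.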